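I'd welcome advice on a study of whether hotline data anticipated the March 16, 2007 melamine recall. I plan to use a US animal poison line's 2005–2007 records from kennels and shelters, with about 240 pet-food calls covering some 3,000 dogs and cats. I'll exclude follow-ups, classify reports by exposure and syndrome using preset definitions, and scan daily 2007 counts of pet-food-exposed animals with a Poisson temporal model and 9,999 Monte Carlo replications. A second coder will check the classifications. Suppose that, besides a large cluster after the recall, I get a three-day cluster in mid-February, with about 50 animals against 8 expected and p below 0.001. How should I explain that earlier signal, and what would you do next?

A Poisson scan treats every counted animal as an independent event, and its Monte Carlo replications inherit that assumption. Your animals arrive in groups, averaging 12.5 per call, with shared food, housing and a single decision to telephone.

At that average, 50 animals against 8 expected is about four calls against 0.6. A burst like that could readily occur by chance somewhere among the many windows scanned, and one large shelter could supply it alone. The p value is therefore far too small, and I would not present the February cluster as early detection.

Next, count the distinct facilities behind it and rerun the scan with each facility incident counted once, or use a null model that shuffles whole calls with their animals attached. Then read the February records for renal signs and products that were later recalled. Several unrelated facilities reporting kidney injury on those foods would be meaningful evidence. A single such facility would be an interesting early case report, but would not establish a statistical warning.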